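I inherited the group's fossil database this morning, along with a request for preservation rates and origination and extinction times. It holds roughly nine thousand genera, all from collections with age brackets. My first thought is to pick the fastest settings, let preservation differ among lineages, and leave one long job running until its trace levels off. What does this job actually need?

I need PyRate's Gibbs sampler for this many taxa, which means reconsidering lineage variation. With Gamma heterogeneity (-mG) switched on, my trace could level off convincingly while another replicate settled at quite different preservation rates. One job would never show me that. So I'll drop -mG, run ten replicates with randomised ages, and plot their rates together, bin by bin, before merging anything. That should give practically what Metropolis-Hastings would, which I'll check on a small portion. My write-up must admit that I treated all lineages as equally preservable.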